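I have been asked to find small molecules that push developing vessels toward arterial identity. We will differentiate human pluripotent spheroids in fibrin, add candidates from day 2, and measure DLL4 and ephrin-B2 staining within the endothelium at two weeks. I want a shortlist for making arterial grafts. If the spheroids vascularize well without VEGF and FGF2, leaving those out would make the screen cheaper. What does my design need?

My proposed saving rests on the controls, and controls cannot tell me how treated cultures will behave. There is at least one human line whose spheroids make similar networks in fibrin with or without these factors. Even so, blocking Notch with DAPT leaves rounded endothelial cells and no evident vessels with them, and merely thinner, shorter vessels without. Always supplementing is no answer either, because that understates vessel loss with LDN-193189. I don't know whether arterial markers will split this way, but Notch helps specify arteries, so I have good reason to look.

I will start with 6 µM CHIR99021 on days 0–2 and then change the medium completely. The gels get 5 µg/ml aprotinin except on days 2–4. On days 2–12, every candidate goes into serum-free LaSR both with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, refreshed every three days.

Each medium needs its own vehicle controls, and those must form networks. Should our line fail without supplements, I will try the lowest amount that supports networks as the second condition.

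I will image on day 6 and days 12–14, measuring final vessel area, branch count, branch length and diameter alongside the arterial stains. Sheets and rounded cells get separate scores. A bright arterial marker in scattered cells would be a poor start for a graft.

This doubles my cultures, so I want a rule for cutting back. I will run 20 µM DAPT, 100 µM 8Br-cAMP, 250 nM LDN-193189 and several candidates in both media, with at least three gels per condition. Any effect that differs across two differentiations keeps both media in the screen. Clear effects that all match, arterial staining included, would justify one medium for similar candidates.

For now, I am ordering for both arms and listing each hit with the medium in which it works.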